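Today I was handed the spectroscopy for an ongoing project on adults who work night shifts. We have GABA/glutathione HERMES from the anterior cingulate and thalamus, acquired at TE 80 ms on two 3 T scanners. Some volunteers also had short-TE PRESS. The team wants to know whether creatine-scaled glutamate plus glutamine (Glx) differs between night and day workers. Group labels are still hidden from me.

My instinct is to fit the sum spectrum, which uses every transient without subtraction. But the GABA difference spectrum uses them all too, and its Glx usually has a smaller between-subject coefficient of variation (CV). I should expect roughly 15% against 20–25% in the cingulate, with both much worse in the thalamus. Sum Glx can also move with linewidth. Above all, neither reliably ranks people as PRESS does, so rescaling will not give me a replacement.

1. I will request same-voxel short-TE PRESS for all remaining visits and make it primary.
2. Where only HERMES exists, I will label Glx exploratory, especially in the thalamus. I will prespecify the difference estimate, keep the sum for sensitivity analysis, and never pool estimates. A smaller CV does not prove accuracy.
3. While blinded, I will calculate each measure's CV (SD/mean) and linewidth correlation by region and scanner. Extra spread in the same people suggests noise. I will also inspect frequency drift, which changes Glx co-editing in the difference spectrum.
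4. I will adjust comparisons for linewidth and scanner, and check whether spectral quality differs between groups.
5. I will plan 16 × (CV/d)² people per group, where d is the expected percentage difference, for 80% power at two-sided α = 0.05. Each region and spectrum needs its own CV, expressed in percent.
6. With the paired scans, I will calculate a consistency intraclass correlation and a Spearman correlation controlling for linewidth. I will regress paired percentage differences on pair means, where a slope suggests proportional bias. Substitution requires consistency above about 0.75.

These expectations rest on Siemens scanners and Osprey fitting, without ground truth or repeat scans, and other labs' results are mixed. Steps 3 and 6 will tell me whether they hold for us.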